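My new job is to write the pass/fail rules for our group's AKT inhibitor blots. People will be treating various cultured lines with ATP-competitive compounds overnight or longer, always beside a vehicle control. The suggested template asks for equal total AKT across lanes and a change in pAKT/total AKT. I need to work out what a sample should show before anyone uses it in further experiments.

The equal-AKT requirement worries me most. It suits some combinations, such as capivasertib in MCF-7 cells. Yet 25–50 µM of that drug for a day lowers total AKT signal in gallbladder cancer cells while suppressing pS6 and leaving viability essentially intact. A blanket rule could throw away successes. The ratio shares the weakness, since half as much total signal doubles it with no extra pAKT.

Why would the band fade? The cells might shed AKT protein under prolonged inhibition, or the antibody might struggle to recognize heavily phosphorylated AKT, and a high dose could also be acting on something else. I have no grounds to pick a winner, and my rule shouldn't depend on one.

Here is what I'll ask for with each drug and line.

1. We run about three independent pilots against vehicle at the intended concentration and time, with parallel viability measurements.

2. We probe total AKT, pAKT, pS6, actin and either pPRAS40 or pGSK3β. S6 has other inputs, so I want a direct substrate to agree with it.

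3. We assess loading from actin, then compute each target's fold change as (target/actin, treated) divided by (target/actin, vehicle).

4. We set numerical limits from the size and scatter of those changes. Where total AKT proves steady, we can reasonably expect it to stay so.

5. We record pAKT's direction. I expect a rise in most cases, though GSK690693 lowers it in pulmonary artery smooth muscle cells, which could reflect either the compound or the cells. Both directions fit inhibition, because these drugs block the phosphorylated enzyme.

6. Anyone wanting to claim protein loss first reprobes with a second antibody directed away from the phosphorylation sites.

I'll replace the template with this first version, subject to the pilots: a sample passes when loading is even and both pS6 and the direct substrate are below matched vehicle. Reduced total AKT is acceptable, and so is unchanged total AKT.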